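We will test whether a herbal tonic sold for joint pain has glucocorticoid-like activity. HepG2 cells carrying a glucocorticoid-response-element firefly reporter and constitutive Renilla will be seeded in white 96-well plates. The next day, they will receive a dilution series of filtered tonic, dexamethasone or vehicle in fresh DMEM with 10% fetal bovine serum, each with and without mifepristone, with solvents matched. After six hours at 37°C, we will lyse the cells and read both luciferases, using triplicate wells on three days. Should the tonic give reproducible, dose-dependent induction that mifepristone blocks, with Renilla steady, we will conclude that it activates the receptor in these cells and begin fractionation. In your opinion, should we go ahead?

Between the bottle and the luminescence reading, activity could be either lost or mimicked. Filtration may remove poorly soluble constituents, serum proteins may bind others, and HepG2 cells may metabolize some. Those losses would weaken a negative result, but you are only drawing a conclusion from a positive one. Conversion to an active metabolite would still count as activation in these cells.

Serum also contributes some cortisol, whose effect a herbal constituent could conceivably enhance. At 10% fetal bovine serum, however, the concentration is roughly low nanomolar or less, and vehicle wells share it. That makes it an unlikely source of strong induction within six hours, so I would not insist on stripped serum.

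Plant compounds can stabilize firefly luciferase, absorb emitted light or injure cells. Stabilization should generally raise the signal proportionally with mifepristone present too, while steady Renilla argues against toxicity or a ratio inflated by a falling denominator. Mifepristone also blocks progesterone receptors and, more weakly, androgen receptors, which recognize similar response elements, but HepG2 cells have little functional activity of either. Dexamethasone with and without the antagonist will show that both induction and blockade work.

Finally, joint pain remedies are sometimes adulterated with synthetic steroids. That would be real receptor activation, however, and your conclusion makes no claim that the active substance comes from a plant or works in patients. Fractionation is a suitable way to find out what is responsible.

I would go ahead as planned. If you see the pattern you describe, I am fairly confident that the risk of a misleading positive is low, and that your conclusion and the move to fractionation would be justified.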